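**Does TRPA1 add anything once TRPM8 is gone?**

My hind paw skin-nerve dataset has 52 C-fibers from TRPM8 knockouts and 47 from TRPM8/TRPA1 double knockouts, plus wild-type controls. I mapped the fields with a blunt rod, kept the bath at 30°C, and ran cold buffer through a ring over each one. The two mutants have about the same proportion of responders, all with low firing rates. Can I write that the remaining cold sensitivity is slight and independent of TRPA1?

**Best answer:** So far, your data speak only for common fiber types. By the 3/n rule, either sample could have missed a class comprising roughly 6% of fibers, rod-sensitive ones included. A rare, strongly responding class could be exactly where your mutants differ.

Add an ice search in all three genotypes. First go up to 33–35°C with faster perfusion, since 30°C may already be below those fibers' thresholds. Use filaments with C-fiber activity and one to five mechanical fields, with gain sufficient for small spikes. Hover a 1 cm³ cube over the corium, moving slowly and avoiding contact. Wherever firing starts sharply and stops on withdrawal, ring a single unit, rewarm, cool to about 7°C over 60 seconds, and check mechanosensitivity.

Screen 100 or more filaments per knockout with comparable effort, and report positives over everything screened. Compare spike count, peak rate, threshold and adaptation, separated by search method. Only rod-found units belong in your responder percentage, and you'll need a set at the warmer baseline too.

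Expect few hits, so confirm any apparent TRPA1 dependence with an antagonist.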